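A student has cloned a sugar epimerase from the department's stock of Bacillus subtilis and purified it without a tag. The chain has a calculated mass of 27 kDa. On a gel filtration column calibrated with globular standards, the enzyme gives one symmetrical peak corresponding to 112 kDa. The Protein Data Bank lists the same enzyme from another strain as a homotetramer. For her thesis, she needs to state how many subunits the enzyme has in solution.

The usual approach is to divide 112 by 27, round to four and cite the structure, but both can agree and still be wrong. Elution reflects hydrodynamic size, and calibration alone can leave about 25% uncertainty. Elongated particles read high, while compact ones, or those that dissociate as the column dilutes them, read low. A 162 kDa hexamer could produce this peak.

1. Align the sequence of the actual clone with that of the crystallised protein. Look especially for cysteines, since one strain difference can change the assembly.

2. Run SDS-PAGE with and without reductant. A 54 kDa band that disappears on reduction indicates disulfide-linked dimers, which may build larger particles. If it appears, compare native masses with and without DTT, or test a variant lacking the cysteine. This effect seems uncommon, and its biological relevance is unknown.

3. Weigh the individual species, preferably by two methods. Native mass spectrometry covers roughly 0.2–40 µM, needs volatile buffer and gives only relative abundances. Mass photometry tolerates most buffers near 100 nM but misses species below 30–40 kDa, including this monomer. Multi-angle light scattering removes shape bias but averages unresolved species.

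4. Vary the concentration and the time after dilution. Shifting proportions indicate equilibrium; for dimerisation, fit Kd = [monomer]²/[dimer]. A mixture with constant proportions suggests covalent or kinetic trapping.

5. If using small-angle X-ray scattering, fit the whole curve as a mixture, including assemblies absent from the crystal. Forward scattering gives only an average mass and inherits concentration errors.

6. Use AlphaFold Multimer only to suggest candidates. Try several copy numbers and inspect models with ipTM above 0.85 for clashes or incomplete symmetry. It can miss hexamers and cysteine effects.

Check that the methods agree at comparable concentrations, then report each species with its concentration, buffer, redox state and sequence variant. Until then, the thesis should give an apparent mass of 112 kDa and call the stoichiometry provisional.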